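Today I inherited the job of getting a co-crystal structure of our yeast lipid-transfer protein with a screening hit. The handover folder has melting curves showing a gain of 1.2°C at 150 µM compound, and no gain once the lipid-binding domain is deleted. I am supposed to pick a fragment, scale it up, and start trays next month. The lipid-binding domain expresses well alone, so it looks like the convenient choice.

Before anything else, I need to melt both constructs with 150 µM CHAPS beside 150 µM hit. A domain built to hold lipids may pick up almost anything oily, so a plain detergent might also give a small shift that the deletion abolishes. I could waste months looking for density from a molecule with no defined site.

I'll match buffer and DMSO, run replicates, include a known ligand, and subtract each construct's vehicle value. I can't assume CHAPS will stabilize, because detergents also lower melting temperatures and other labs' results are inconsistent. I'll have to see the sign and size for myself.

If the two profiles match, the folder's curves can't choose my fragment. That wouldn't condemn the hit, since real ligands can give small shifts too. Either way, I want a surface plasmon resonance series, diluted twofold from about 200 µM if soluble. It should level off within the one-site limit, which is immobilized response times compound mass divided by protein mass. I'll scale up that domain only if binding saturates sensibly and requires it.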